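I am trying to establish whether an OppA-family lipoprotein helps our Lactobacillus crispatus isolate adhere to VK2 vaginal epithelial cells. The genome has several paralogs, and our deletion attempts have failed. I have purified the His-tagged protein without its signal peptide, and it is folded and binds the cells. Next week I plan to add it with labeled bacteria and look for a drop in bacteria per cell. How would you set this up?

A quick run could make a real adhesin look irrelevant. If your protein can reattach to lactobacilli, it can bridge them to VK2 cells and lift adhesion tenfold or more, swamping the drop you expect. Folding and cell binding do not exclude this, and neither does removing the signal peptide. Put most of your effort into the competitor.

1. Incubate the protein separately with VK2 cells and intact bacteria, and detect the tag by flow cytometry. Include antibody-only samples for both. If the bacteria are negative, your present protein will do.

2. If both are positive, find the substrate-binding domain in a predicted structure and express it alone, starting by removing the N-terminal region.

3. Repeat both binding tests. Cell binding must persist and bacterial binding must reach background. Even a weak residual signal can mean extra adhesion, so redraw the boundaries if you see one.

4. Put the fragment, the full-length protein and an irrelevant protein on the same plate. Add each at 0.1, 1 and 10 µg/ml with the bacteria for one hour, then wash and count. Extend the range if fragment binding has not plateaued.

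5. Calculate R as bacteria per cell divided by the irrelevant-protein value. Percent inhibition equals 100 × (1 − R).

6. If you have a receptor in mind, include a soluble mimic, such as heparin for heparan sulfate. It should lower both ordinary adhesion and any increase.

Full-length R above one with fragment R below one supports bridging and a role in attachment. An increase alone does not show that the bacteria use their own copy, and a flat full-length result settles nothing. If a validated, saturating fragment does nothing, other adhesins probably suffice on VK2, so try another line. Your paralogs may share any sites the fragment blocks, so deletion and complementation remain worthwhile if they become possible.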